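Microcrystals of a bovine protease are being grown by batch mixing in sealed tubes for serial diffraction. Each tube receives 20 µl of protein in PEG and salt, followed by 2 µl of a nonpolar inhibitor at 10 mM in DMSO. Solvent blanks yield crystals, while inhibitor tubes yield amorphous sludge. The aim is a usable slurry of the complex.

Mixing dilutes the stock by 2/22, leaving 0.9 mM inhibitor with only 9% DMSO. Compound exceeding its solubility then separates and can block crystallization. Since reducing it risks occupancy, replace the solvent with one that tolerates dilution, probably through micelles.

Make the 10 mM stock from powder in 25% Cremophor EL, 24.5% ethanol and 40% PEG 400 (v/v), containing 5 mM Tris-HCl pH 8.0. Use 0.2 µl per 2 µl, hence 2 µl per tube. This recipe is barely tested, so compare both solvents with and without protein, and check an omit map.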